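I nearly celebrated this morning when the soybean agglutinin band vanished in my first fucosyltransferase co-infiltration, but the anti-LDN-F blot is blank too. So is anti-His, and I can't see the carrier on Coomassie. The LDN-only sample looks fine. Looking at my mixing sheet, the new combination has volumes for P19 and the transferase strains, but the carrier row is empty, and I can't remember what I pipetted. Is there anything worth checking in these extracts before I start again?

Most likely the carrier strain never went in. That would explain the empty row and all four missing signals, whereas successful fucosylation should leave the His and Coomassie bands intact. Start fresh cultures today, since this result doesn't yet tell you anything about the fucosyltransferase.

While they grow, three checks are reasonable:

- Look at the background bands on your existing Coomassie. If they match the LDN-only lane, extraction and loading were fine. If the whole lane is faint, re-extract and load equal total protein.
- If you have spare extract, enrich it on a little nickel resin and repeat the anti-His blot beside the LDN-only sample. A faint band or fragments would point to poor expression or degradation, while another blank fits omission.
- If the infiltration mix survives, PCR for the carrier construct, with the carrier strain as a positive control. This tests omission most directly.

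For the repeat, infiltrate carrier alone, LDN-only, and LDN plus fucosyltransferase. Split one carrier and P19 master mix three ways, keep each strain at its usual OD, and equalize the total with empty-vector Agrobacterium. Tick off each addition as you pipette.

Success will be a retained His band, a new anti-LDN-F signal and probably weaker soybean agglutinin binding. If the carrier disappears again only with the fucosyltransferase, lower that strain's OD to about 0.1 and harvest a day or two earlier.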